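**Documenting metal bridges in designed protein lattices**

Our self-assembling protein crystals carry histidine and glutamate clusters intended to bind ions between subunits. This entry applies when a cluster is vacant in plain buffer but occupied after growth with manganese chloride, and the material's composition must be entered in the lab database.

Most people first look for a manganese-edge signal. That establishes presence but can overlook a larger share of zinc that nobody added, even where filling requires manganese.

1. Record emission at about 12 keV from treated and untreated crystals, because the recipe does not list contaminants.
2. Scan all candidate edges. Always include zinc, since it generally outcompetes manganese for these ligands.
3. Measure anomalous data at 6.50/6.60 keV, at 9.60/9.70 keV and across other candidates' edges, because fluorescence cannot locate metals. Use one crystal at low dose to keep the datasets comparable.
4. Map with shared phases and resolution, then divide site peaks by the mean ordered-sulfur peak, because noise differs between datasets. Multiply by 0.8 for the first pair and 0.4 for the second to obtain electrons.
5. Divide each pair's increase by 3.4, the step in f″, to estimate manganese and zinc occupancy respectively. Weak sulfur signals make these rough.
6. Enter one metal only when adequate data exclude competing jumps, since geometry can conceal mixtures. Enter "mixed" for multiple jumps and "provisional" for insufficient data.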